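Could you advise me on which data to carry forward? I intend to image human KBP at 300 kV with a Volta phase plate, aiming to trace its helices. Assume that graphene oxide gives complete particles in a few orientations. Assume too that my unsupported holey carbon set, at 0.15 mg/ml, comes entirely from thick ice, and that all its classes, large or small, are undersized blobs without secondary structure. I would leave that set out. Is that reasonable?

Yes, leave it out. Unsupported KBP data repay a second look when the ice is thin and the main classes are sharp but truncated. Removing those and reclassifying with more 2D classes then reveals intact particles to merge with the graphene oxide set. Your ice would be thick throughout, and thick ice gives unusable KBP classes, so there is nothing sharp to select.

Keep the graphene oxide particles and hold a 30–35° tilt trial in reserve. Make thinner unsupported grids, using holey gold at 0.3 mg/ml, and collect them untilted.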